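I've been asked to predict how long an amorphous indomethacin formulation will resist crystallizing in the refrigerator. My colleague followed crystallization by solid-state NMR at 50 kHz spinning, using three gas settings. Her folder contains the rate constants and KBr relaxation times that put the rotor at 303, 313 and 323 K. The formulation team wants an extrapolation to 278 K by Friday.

Near room temperature, bromine T1 barely responds to warming, changing about 0.5% per kelvin. It can land some 10 K from the KBr shift reading and exaggerate a span by half while tracking the controller perfectly. That would cut my barrier by a third, making predicted refrigerated crystallization too fast.

Before extrapolating, I'll recreate her three settings, spinning rate and gas flows. I'll remeasure T1 alongside the ⁷⁹Br shift, using T = T_ref − (δ − δ_ref)/0.025 with drift correction and a known slow-spinning reference temperature. Then I'll run sealed neat methanol: T = 409.0 − 36.54Δ − 21.85Δ², where Δ is its peak separation. Shifts are in ppm, and methanol works up to about 330 K.

I'll examine offsets and spans separately, refitting on methanol's scale if either KBr span comes within 1–2 K of it. If all three disagree, the team gets a range of storage times. Either way, I'll list the discrepancies and note that standards miss the formulation's radiofrequency heating.

Not every lab sees this problem, so only checking our probe will tell me whether her temperatures stand.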